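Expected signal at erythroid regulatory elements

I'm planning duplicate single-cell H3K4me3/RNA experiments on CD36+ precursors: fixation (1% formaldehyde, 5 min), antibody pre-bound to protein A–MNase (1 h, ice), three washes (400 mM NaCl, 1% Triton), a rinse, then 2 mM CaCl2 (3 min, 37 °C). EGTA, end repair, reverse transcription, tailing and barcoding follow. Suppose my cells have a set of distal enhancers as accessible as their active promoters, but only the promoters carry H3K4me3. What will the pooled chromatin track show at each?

Your two sets of sites are equally accessible, so the question is whether anything besides the antibody can deliver enough nuclease to make them look alike. MNase does prefer exposed DNA, and free enzyme would cut both. That background would not cancel between duplicates, because it would recur at the same sites.

For it to dominate, though, untethered enzyme would have to survive the washes in amounts rivalling the enzyme held on H3K4me3. Your binding step is on ice without added calcium, so the nuclease is essentially inactive while it is in excess. Three washes with 400 mM NaCl and Triton then disrupt its weak electrostatic binding to DNA, while the antibody remains bound and fixation holds the chromatin together. Calcium arrives only afterwards, and EGTA stops digestion at three minutes. Some stray cutting is likely at 37 °C, but it should be small beside cutting by enzyme concentrated on marked nucleosomes.

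The sites also differ in their surroundings. Promoters carry several marked nucleosomes, and an enhancer looped against one could be reached by enzyme tethered there. Such contacts occur in only a fraction of cells at the moment of fixation, whereas the promoter's own DNA is always next to the enzyme. This could add small bumps at some enhancers, but is unlikely to give them promoter-sized peaks.

I would therefore expect strong peaks at the active promoters, concentrated over the nucleosomes flanking the start site, usually strongest just downstream and with a dip at the nucleosome-depleted region if resolution permits. The unmarked enhancers should sit at or slightly above background, well below the promoters despite their equal accessibility. The pooled track should read as an H3K4me3 map. An IgG–protein A–MNase sample would measure the small residual background if you want to interpret weak distal signals.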